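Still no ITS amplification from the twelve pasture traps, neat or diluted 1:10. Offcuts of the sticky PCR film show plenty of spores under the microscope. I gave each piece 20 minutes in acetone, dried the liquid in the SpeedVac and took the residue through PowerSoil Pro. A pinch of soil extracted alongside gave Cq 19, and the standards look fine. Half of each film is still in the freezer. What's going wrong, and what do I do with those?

Most likely it's the acetone step. Soaking PCR film in acetone or ethanol and extracting the dried residue can lose the entire signal, so bead-beat the film itself, which puts the spores straight into the lysis tube. Your soil control shows the kit and PCR work, but it skipped the soak.

Keep the frozen halves until you've tried this on offcuts or spore-dusted fresh film. Loosely fold a 3 × 1 cm piece, with only the edges touching so beads can reach the adhesive, and put it into the PowerBead Pro tube with 800 µL CD1. Beat at 4.5 m/s for two sets of three 45-second cycles, with 15-second pauses and ice after each set, or try twice for 5 minutes at 25 Hz on a TissueLyser. Finish the kit, eluting in 36 to 50 µL. If yield is low, try 65 °C for 10 minutes before beating.

Exactly where the soak loses the signal is uncertain, but you can check:

1. The spores stayed on the film. Examine a piece after acetone treatment, which is the quickest check.
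2. The spores transferred, but dried glue held them in the drying tube or shielded them from the beads. A rubbery residue points to this.
3. Adhesive interfered with cleanup or PCR. Inhibition is less likely given the failed dilution, but spike a standard into one extract and reclean if it runs late.

Extract known spores with and without film too. Direct beating should give similar yields, provided your film's adhesive stays intact, so look for shed clumps.

Once it works, try one frozen half alongside a blank film before committing the rest. If direct beating gums up, scrub the surface with a flocked swab wetted in warm 0.1% Tween 20 and extract the swab.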